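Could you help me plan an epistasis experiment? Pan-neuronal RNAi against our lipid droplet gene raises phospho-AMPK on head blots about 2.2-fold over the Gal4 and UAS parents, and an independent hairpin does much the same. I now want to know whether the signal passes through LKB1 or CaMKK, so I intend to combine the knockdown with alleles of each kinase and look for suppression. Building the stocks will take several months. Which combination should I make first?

Head phospho-AMPK can rise roughly two- to threefold when fly neurons express a hairpin, even one with no target. Both your lines fall in that range, and neither parent controls for it. You could spend those months finding the kinase behind a general response to RNAi, so establish the starting phenotype first.

Cross your driver to a non-targeting hairpin, such as one against luciferase, matching your lines' vector, hairpin type, landing site and background. Include two or three driven hairpins against genes unconnected to AMPK. Raise them with your knockdowns and parental controls, then blot them together for phospho-AMPK, total AMPK and a loading control.

Calculate luciferase over driver-only to see how large the general response is with your driver, as support for it is still slim. Then test knockdown over luciferase and obtain its confidence interval.

If your lines clearly exceed the control hairpins, confirm with a mutant and build the kinase stocks, carrying the luciferase hairpin into each background. Otherwise, you have no demonstrated gene-specific increase to suppress yet.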